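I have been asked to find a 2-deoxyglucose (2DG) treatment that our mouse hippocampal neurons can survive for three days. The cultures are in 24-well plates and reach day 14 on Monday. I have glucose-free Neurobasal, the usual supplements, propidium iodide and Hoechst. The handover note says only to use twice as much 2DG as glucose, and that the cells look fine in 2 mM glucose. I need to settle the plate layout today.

The natural first try would be 2 mM glucose with 4 mM 2DG, since less drug sounds gentler. But at that ratio, survival worsens as both sugars come down. Looking fine in 2 mM glucose only shows that the cells manage without a competitor. I will anchor the layout at 10/20 mM, which can spare them for days.

I need glucose at 10, 5, 2 and 1 mM. Each level gets wells with nothing added, wells with double that concentration of 2DG, and wells with mannitol substituted for the 2DG. At 72 hours I will divide propidium iodide-positive nuclei by Hoechst-positive nuclei and compare each mixture with its mannitol partner. The safe boundary is not well known, so I will repeat this on separate dissections.

Whichever mixture adds no death must also hold up through 96 hours. If it fails, I will try raising glucose and resist diluting everything. Finally, I want to see NADH/NAD+ drop after roughly two hours in that same medium, so I know glycolysis is actually inhibited.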